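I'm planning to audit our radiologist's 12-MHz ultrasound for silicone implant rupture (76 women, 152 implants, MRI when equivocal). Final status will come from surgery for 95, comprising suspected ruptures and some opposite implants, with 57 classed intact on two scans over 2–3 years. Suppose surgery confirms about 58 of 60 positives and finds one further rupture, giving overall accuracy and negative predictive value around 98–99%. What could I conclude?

I'll lay out the counts first. The 95 operated implants comprise 60 positives, of which 58 were ruptured, and 35 negatives, of which one was ruptured. Adding 57 presumed intact implants gives an accuracy of 149/152, or 98%, and a negative predictive value of 91/92, or 99%.

What gives me pause is that those 57 are judged by ultrasound itself. A rupture that is invisible once may be invisible twice, so the errors needn't cancel on repeat scanning. How many could be hidden? The 35 operated negatives provide an independent check. Their miss rate, about 3%, implies roughly one or two more ruptures among the 57, which would bring both accuracy and negative predictive value to about 97%. Pulling accuracy down to 90% would take about 12 hidden ruptures, or one in five. That exceeds even the upper confidence limit for one in 35, roughly 15%.

Do the operated negatives differ from the others in a way that spoils this estimate? They are the opposite implants of women with suspected rupture, usually of the same age and make as the failed one. If anything, I would expect them to be at higher risk than implants that look normal for years, so borrowing their miss rate is unlikely to flatter the result.

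I would conclude that this radiologist's ultrasound, with MRI for equivocal cases, is highly accurate in your population, and that incomplete surgical verification probably adds only a point or two. Report the overall figures with the two reference standards stated, alongside the surgery-only accuracy of 92/95 and negative predictive value of 34/35, both about 97%. The predictive values apply to a group like yours, in which nearly 40% of implants were ruptured.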